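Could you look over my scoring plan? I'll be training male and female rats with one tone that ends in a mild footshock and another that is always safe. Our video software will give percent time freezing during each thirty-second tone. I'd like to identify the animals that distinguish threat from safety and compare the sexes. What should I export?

A freezing percentage is built from separate episodes, each with a start and an end, and different patterns can give identical totals. In food conditioning, some rats discriminate in magazine entries or latency while total time barely shows it. Freezing may or may not do likewise, so inspect each rat's tone differences in several measures. A per-rat first principal component is worth trying as an extra, but test learning another way before attributing a sex difference to ability or response style. Export episode count, percent time and latency to freeze for every trial, and report them together.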